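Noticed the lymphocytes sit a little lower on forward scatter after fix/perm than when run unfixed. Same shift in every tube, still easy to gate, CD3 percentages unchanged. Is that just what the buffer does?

Yes, that's the normal effect of fix/perm. Fixation and permeabilisation alter cell size and refractive index, so lymphocytes usually sit lower on forward scatter, and side scatter can move a little too. With a consistent shift, a distinct population and unchanged CD3 percentages, nothing needs correcting.

Draw your scatter gate on the fixed cells and check that the forward scatter threshold sits comfortably below them, so you aren't clipping the smallest lymphocytes. If you'd like them further up the plot, raise the forward scatter gain slightly and save that setting for fixed samples.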